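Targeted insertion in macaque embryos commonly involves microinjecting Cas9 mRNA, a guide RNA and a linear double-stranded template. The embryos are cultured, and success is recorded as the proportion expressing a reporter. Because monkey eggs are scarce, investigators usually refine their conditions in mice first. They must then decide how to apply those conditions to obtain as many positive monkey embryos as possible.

Timing must be chosen for each species. Although mice favour late 2-cell injection, cynomolgus efficiency declines steeply after the first cleavage and again at four cells, so matching genome activation is a poor guide. Inject monkey embryos as pronuclear zygotes. Pursue further improvement by transiently depleting the end-joining factor POLQ, using CasRx mRNA at 100 ng/µl with three or four guides at 50 ng/µl each. This stage preference has not been widely tested, but it should stand unless later injection surpasses a simultaneous zygote control.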